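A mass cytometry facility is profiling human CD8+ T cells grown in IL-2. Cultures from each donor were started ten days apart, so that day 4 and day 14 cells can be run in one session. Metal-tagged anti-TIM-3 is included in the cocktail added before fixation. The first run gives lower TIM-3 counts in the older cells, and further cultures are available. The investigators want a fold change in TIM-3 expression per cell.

The antibody was added while the membranes were intact, so the counts reflect only exposed TIM-3.

Let a cell have M molecules on its membrane and I inside. Its content is N = M + I, and its exposed fraction is f = M/N. With detection factor a, the background-corrected signal is S = afN. Therefore:

S(late)/S(early) = [f(late)/f(early)] × [N(late)/N(early)].

This equals the change in content only if f stays constant. Yet late effectors can keep most of their TIM-3 inside. If, hypothetically, N doubled while f fell to a quarter of its starting value, S would halve, giving the wrong direction.

We therefore need a second signal that includes I. Restaining opened cells gives T = aM + bI, where b is the detection factor after fixation. T tracks N to the extent that b resembles a.

To keep a equal in both measurements, process them together. Label for CD8 and viability with fixation-compatible reagents, then split the sample. Incubate both halves with saturating anti-TIM-3 for 30 minutes on ice. Wash, fix for about 15 minutes in 2% paraformaldehyde, wash again, and permeabilize, initially trying five minutes in 0.1% Triton. Confirm that the epitope survives. After serum blocking, give one half the same conjugate for 30 minutes and the other buffer. Wash twice, complete the usual DNA labeling, and acquire.

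The equations assume specific signal, so subtract matched metal-minus-one medians. Those controls omit nonspecific binding, so also titrate the second stain on TIM-3-negative cells.

Now calculate late-to-early ratios of S and of T for each donor. Since b need not equal a, S/T indicates shifts in f without measuring it absolutely.

This adaptation is unvalidated, and the biological evidence is sparse. Check T against immunoblots of whole-cell lysates from both ages, supported by qPCR, and check location by confocal microscopy.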